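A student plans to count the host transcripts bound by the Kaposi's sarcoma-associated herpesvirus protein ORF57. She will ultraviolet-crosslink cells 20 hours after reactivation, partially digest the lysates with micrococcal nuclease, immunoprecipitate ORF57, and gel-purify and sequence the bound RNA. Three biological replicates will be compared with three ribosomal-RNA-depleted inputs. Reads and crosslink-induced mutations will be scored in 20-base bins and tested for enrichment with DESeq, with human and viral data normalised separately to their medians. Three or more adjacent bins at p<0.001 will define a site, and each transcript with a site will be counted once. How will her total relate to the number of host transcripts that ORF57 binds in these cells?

The telling detail is that the human data are normalised to their own median. This treats the typical scored host bin as unenriched, so the test finds places where ORF57 crosslinks more than usual for the amount of RNA present. That would approximate total binding if ORF57 touched only a few RNAs. However, it is an abundant protein that binds RNA fairly broadly, so much real binding can become the baseline.

The other filters push the same way. With three replicates, reaching p<0.001 in three adjacent bins requires good coverage across about 60 bases. Short or diffuse sites and scarce transcripts will often fail, particularly as viral host shutoff depletes cellular messages. Contacts that crosslink poorly will also be missed. Some false positives will occur, but after gel purification and such strict thresholds they are unlikely to offset these losses.

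Her total will therefore probably be a substantial underestimate, by a factor this experiment cannot determine. She should report it as the number of host transcripts with a detectably enriched ORF57 site.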